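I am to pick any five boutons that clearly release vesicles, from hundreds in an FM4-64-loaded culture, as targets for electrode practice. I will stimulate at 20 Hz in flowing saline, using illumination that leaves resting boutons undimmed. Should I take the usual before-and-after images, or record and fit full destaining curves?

Bleaching is the obvious worry, but this illumination causes no fading. I am, though, reading an event from a label that can sit in misleading places, much as stray antibody marks the capture particles of cells that never secreted it. FM4-64 can remain in membrane retrieved after fusion, despite perfusion, making release look slow. Labs disagree about this, so for rates I would keep a cyclodextrin scavenger flowing and check that FM2-10 destained no faster.

But I need only five definite responders. Retained dye could hide a responsive bouton, yet it cannot make a silent one dim, and missing some costs me nothing. I will take the two images in ordinary saline and choose five boutons with large, clear losses.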